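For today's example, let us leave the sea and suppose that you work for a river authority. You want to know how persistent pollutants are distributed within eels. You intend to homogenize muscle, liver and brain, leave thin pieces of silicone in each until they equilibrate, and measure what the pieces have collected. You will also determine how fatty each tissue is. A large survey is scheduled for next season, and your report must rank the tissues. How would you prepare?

Weigh every piece before and after exposure, and test what the gain consists of before the survey begins. Silicone absorbs lipid, whose pollutants inflate your readings. In cold marine mammal homogenates, it gains about half as much weight in brain as in the leaner kidney. So expect fat content to be an unreliable guide in eels too, and find out with a pilot.

Run triplicates and blanks for each tissue. Wipe, rinse briefly, dry and reweigh on a microbalance. Does the gain exceed weighing noise, and does it match the extractable lipid once blanks are subtracted? If so, try C = A / [m(1 + Kf)], with A the blank-corrected amount, m the starting mass, K the lipid/silicone partition coefficient and f that piece's fractional gain.

You could then safely write, "Concentrations were adjusted for measured gains consistent with extracted lipid." It would be overreaching to write that this removed all bias, or that lipid type explains any tissue differences. Schedule the pilot now, and use tissue means if noise swamps the individual gains.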